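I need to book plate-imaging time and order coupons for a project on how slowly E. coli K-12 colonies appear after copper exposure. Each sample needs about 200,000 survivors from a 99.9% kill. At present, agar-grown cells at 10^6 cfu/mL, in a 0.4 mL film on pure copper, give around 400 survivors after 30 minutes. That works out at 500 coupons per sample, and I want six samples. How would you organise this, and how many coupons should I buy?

Hold the large order, because one or two coupons per sample may be enough. At 10^9 cfu/mL, expected survivors are density × volume × 10^(−R) = 10^9 × 0.4 × 10^(−3), or 400,000.

A copper-binding estimate would say that such a thick suspension ruins your 99.9% kill. On solid copper, though, the fraction killed appears to change little from 10^5 to 10^9 cfu/mL.

The larger risk is growing those cells in a flask. Liquid-grown cells are less susceptible, so you would be imaging survivors of a different treatment. Harvest more agar plates into 1/500 nutrient broth and retain the 30 minutes.

Because the evidence is sparse and experience elsewhere is mixed, buy a few dozen coupons and start with a pilot. Run 10^6, 10^8 and 10^9 cfu/mL in parallel from three independent cultures, with matched inert controls. Calculate R = log10(control / copper), regress it on log10 density, and check that the slope's confidence interval is within your tolerance. If R misses 3, adjust the exposure using a time course.

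Recover in full-strength nutrient broth and confirm that killing stops there. Then book the imager, and state the raised inoculum in your methods.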